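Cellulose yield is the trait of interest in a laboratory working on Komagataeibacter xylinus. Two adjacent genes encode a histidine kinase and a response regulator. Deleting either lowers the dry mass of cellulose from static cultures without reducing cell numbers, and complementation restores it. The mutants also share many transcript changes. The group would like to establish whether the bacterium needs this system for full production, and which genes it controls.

The right experiment follows from what each cell contains.

In the wild type, the kinase phosphorylates its regulator, and many such kinases also remove that phosphate. Deleting the regulator ends signalling but leaves a kinase that may phosphorylate other proteins. Deleting the kinase ends signalling but leaves a regulator that may collect phosphate from other donors and remain active.

Each deletion thus makes two changes, and either could lower yield. Complementation reverses both, so it cannot separate them. Separation requires a cell with no signalling and no leftover partner, which is the double deletion. If lost signalling explains the defect, that cell will yield poorly. If leftover proteins explain it entirely, that cell will yield normally.

This leads to the following procedure.

1. Delete both genes in frame, leaving no marker or functional domain.
2. Restore both to the double, and the missing gene to each single, at close to native expression. Put empty vector in the wild type and all three mutants.
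3. Choose the smallest yield loss that would matter. Culture all strains together and estimate the double's difference from the wild type and each single, with confidence intervals.
4. Conclude that full production needs the system if the double has a rescuable defect. Conclude that it is dispensable here only if the interval against wild type excludes your chosen loss.
5. If the defect is confined to the singles, add each gene separately to the double. A renewed defect points to the lone protein, and a version lacking its phosphorylation site tests the role of phosphotransfer. Check partner and flanking gene expression for construction artefacts.
6. Derive candidate target genes from the double against the wild type, since even changes shared by the singles may be side effects.

This reasoning shows what is possible. Direct evidence is limited, and cross-talk remains a proposed explanation, which step 5 helps test. A normal double also leaves open a backup pathway or a role in other culture conditions.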